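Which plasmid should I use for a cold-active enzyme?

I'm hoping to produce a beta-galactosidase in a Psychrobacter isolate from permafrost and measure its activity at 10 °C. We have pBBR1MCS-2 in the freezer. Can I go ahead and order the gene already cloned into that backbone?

Hold the order until you've mated the empty vector into your isolate. Labs have mixed results with pBBR1MCS-2: it works in strain D2 but, anecdotally at least, won't establish in some other Psychrobacter. If you have pPS-BR, which carries a native Psychrobacter replicon, test it side by side. Look for clear no-donor and no-recipient controls, and recover the plasmid from confirmed Psychrobacter colonies. If the plain vector works, place your order. Otherwise, try the shuttle and keep your cultures on kanamycin.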